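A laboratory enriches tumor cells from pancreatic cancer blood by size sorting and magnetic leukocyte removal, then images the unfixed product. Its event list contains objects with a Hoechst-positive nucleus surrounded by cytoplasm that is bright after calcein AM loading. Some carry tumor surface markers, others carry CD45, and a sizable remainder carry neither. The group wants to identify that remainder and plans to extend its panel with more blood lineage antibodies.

An object enters such a data set by passing three selections. It must be large enough for the sorter, carry too few beads to be removed, and meet the imaging definition of an event. The possible identities follow from those conditions.

When the third condition is simply the presence of DNA, bare nuclei can pass all three. They can then form the largest background class, and because they lack surface antigens, extra antibodies leave them unexplained. That circumstance calls for a positive stain such as concanavalin A.

Here, every listed nucleus is surrounded by calcein-bright cytoplasm. That signal requires esterases to convert the dye and an intact plasma membrane to retain it. Any bare nuclei in the tube have therefore been left off the list. The unexplained events are whole cells, and extending the antibody panel is the right approach.

1. Keep the existing stains and event definition. Add CD16 to the CD45 channel to catch neutrophils with weak CD45, and add glycophorin A and CD41 in separate channels. Collect brightfield images.
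2. Set thresholds with single-stain and fluorescence-minus-one controls, allowing for spillover from bright calcein.
3. Exclude tumor-marker-positive cells and call the remaining count N.
4. Assign CD45/CD16-positive cells to leukocytes and glycophorin A-positive cells to erythroblasts. Assign cells with a continuous CD41 outline and appropriate morphology to megakaryocytes. Require the other lineage stains to be negative, and disregard CD41 specks from adherent platelets.
5. For a class containing n cells from V milliliters of blood, report n/V and n/N, stating that both refer to viable cells.
6. Run healthy blood through the same procedure, and recheck staining before pursuing rarer lineages.

Cells that fit no rule remain unclassified. They may include tumor cells that lack the chosen markers, so a negative result alone should not give them a name.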